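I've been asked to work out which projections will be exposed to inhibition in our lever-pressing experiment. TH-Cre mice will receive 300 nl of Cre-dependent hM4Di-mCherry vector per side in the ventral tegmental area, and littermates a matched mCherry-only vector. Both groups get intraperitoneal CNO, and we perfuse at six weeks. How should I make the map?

Off-target effects of CNO are the usual worry, but the controls get the drug too.

What bothers me is that the obvious marker is attached to a working protein. Such a marker shows where its partner accumulates, which may be only part of the cell. Here the partner is hM4Di, and an axon with too little to see can still lose output when CNO inhibits its cell body. I'd make the manipulation look more pathway-specific than it is.

In these mice, the fusion can label mainly ventral striatum while unfused mCherry labels more widely, even with antibody amplification, probably because they are trafficked differently. Sparse dorsal staining therefore won't establish that dorsal projections escaped.

I'll draw the map from the mCherry-only littermates, after confirming comparable serotype, promoter, titer, volume, coordinates and expression time. I'll check that both groups label similar cell bodies, watching for spread into the substantia nigra, then stain and image matched striatal sections identically. Wherever unfused mCherry extends further, I'll list that territory as potentially affected.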